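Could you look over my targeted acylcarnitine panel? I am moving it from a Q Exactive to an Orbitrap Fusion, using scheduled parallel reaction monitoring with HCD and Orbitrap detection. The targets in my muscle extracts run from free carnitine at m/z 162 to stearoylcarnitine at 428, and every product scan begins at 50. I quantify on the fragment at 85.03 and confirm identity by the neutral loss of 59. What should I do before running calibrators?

Your long-chain confirmation ions are at risk. Fusion HCD scans can lose sensitivity above approximately five times their first mass, and selecting precursors from a list should not change that. Your inherited setting puts the limit near 250, while stearoylcarnitine's neutral loss appears at 369. You could see a healthy quantifier and little confirmation, then wrongly blame collision energy.

Start near m/z 85. In your case, use 84 so that 85.03 sits inside the edge, giving a useful range to around 420. If you also want the fragment at 60 for carnitine and the short chains, give targets below 250 an extra scan from 50.

This behavior has not appeared consistently across labs, so test it with carnitine, octanoylcarnitine and stearoylcarnitine. Acquire each from 50, 70 and 84 at the same energy, AGC target and maximum injection time. Compare raw intensities of the neutral-loss ions and remaining precursors, and make sure the quantifier stays strong. Adopt the lowest start that keeps them all, and optimize energies afterward.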